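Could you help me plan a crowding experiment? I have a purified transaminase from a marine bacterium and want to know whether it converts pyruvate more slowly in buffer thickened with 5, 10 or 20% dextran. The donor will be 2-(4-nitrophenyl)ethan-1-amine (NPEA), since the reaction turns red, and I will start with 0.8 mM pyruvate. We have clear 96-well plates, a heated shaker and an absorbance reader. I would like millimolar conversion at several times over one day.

The red product is a precipitate, and the ordinary assay is said to give an opaque suspension that reads only semi-quantitatively. Shake your sealed plate upside down, which gathers the solid on the seal as a transparent layer. Absorbance at 440 nm is then roughly linear from 0.1 to 1.0 mM consumed pyruvate.

1. Prepare 200 µL reactions containing 10 mM NPEA, 20 µM pyridoxal phosphate, your pyruvate and dextran in 50 mM HEPES, pH 7.5. Try 0.15 mg/mL transaminase, which suits some enzymes.
2. Add enzyme-free blanks for plain buffer and each dextran level. Include 0.1–1.0 mM pyruvate standards in buffer, reacted the same way to completion over 24 h.
3. Apply clear adhesive film (Bio-Rad MSB-1001) and shake film side down at 37 °C and 600 rpm.
4. At each time point, turn the plate upright and read through the film at 440 nm, averaging nine positions per well. Invert it again to continue. Never resuspend and reseal, because the old film carries your signal.
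5. Subtract the blanks and convert with the finished standards, staying inside their range.

Before the main run, find out whether dextran interferes with collection. Galactomannan that gels during oxidation and amination leaves some color off the film. If your viscous solutions did likewise, poor collection would look like a slower enzyme.

Run a spare plate with all the samples, standards and blanks. At the endpoint, peel and rinse its film, then read film and liquid separately, subtracting the blanks from each. Where color divides as it does in the standards, use the buffer curve with the matching blanks. For any dextran level that leaves much more in the liquid, make the standards in that dextran solution and confirm conversion by HPLC before attributing a slowdown to crowding.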